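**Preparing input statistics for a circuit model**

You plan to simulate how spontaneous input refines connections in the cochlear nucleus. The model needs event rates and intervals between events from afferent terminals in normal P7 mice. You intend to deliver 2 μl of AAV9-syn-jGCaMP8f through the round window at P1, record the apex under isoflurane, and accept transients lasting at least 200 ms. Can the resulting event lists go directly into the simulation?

**Problem:** Expect a much sparser input than transgenic GCaMP6 would supply, with about a tenth as many events by an imprecise comparison between lines. Intervals will be longer as a result.

**Possible causes:** Low expression masking small transients is the chief suspect, but no cause has been demonstrated. Filtering, the duration limit, injection and strain could also contribute.

**Main fix:** Collect the statistics in Snap25-GCaMP6s mice or a floxed GCaMP6f × NeuroD1-Cre cross.

**If you need to use viral recordings:** Plot rate against baseline fluorescence and noise for every terminal. Record a few viral and transgenic pups at matching ages and settings, then analyse them with and without the 200 ms limit. Accept matching rates only when any recovered events clearly exceed noise. A shortfall in dim terminals alone argues for stronger labelling, whereas one in bright terminals requires injection and strain controls.

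**What to use:** Build the model on transgenic event lists. Because their completeness is unknown too, rerun it at higher input rates before trusting its predictions.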